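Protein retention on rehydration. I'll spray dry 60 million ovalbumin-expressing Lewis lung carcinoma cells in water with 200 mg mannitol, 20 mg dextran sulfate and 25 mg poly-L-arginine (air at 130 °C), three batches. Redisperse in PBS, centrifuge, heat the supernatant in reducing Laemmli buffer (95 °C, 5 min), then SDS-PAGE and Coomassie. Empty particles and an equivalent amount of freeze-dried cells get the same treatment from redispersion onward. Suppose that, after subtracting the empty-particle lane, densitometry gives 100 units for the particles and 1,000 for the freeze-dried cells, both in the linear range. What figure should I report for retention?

I am measuring protein that escapes into the supernatant, so the starting calculation is 100/1,000, or 10% released. I want to check whether the formulation could make that lane misleadingly faint.

First I compare the amounts. Sixty million cells contain roughly 10–20 mg of protein, against 45 mg of polymer. The dextran sulfate supplies roughly 0.11 mmol of negative charge and the poly-L-arginine roughly 0.13 mmol of positive charge. These nearly balance, so when the mannitol dissolves, most polymer should remain as an insoluble complex that survives PBS. There is enough of it to hold the protein.

Could leftover poly-L-arginine precipitate SDS and keep released protein out of the gel? The excess is roughly 0.02 mmol of charge. If I redisperse a batch in 10 mL, that is about 2 mM, against about 70 mM SDS in the final sample buffer. The detergent should not run out unless the suspension is extremely concentrated. Free polymer could also stain, but the empty-particle lane approximately corrects for that. Even a twofold underestimate of release would only move retention from 90% to 80%, and I see no strong reason to expect that much.

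Could drying simply cook the protein into insolubility? Evaporation keeps the droplets far below 130 °C, and drying takes seconds or less, so I would not expect wholesale heat aggregation. Any protein aggregated within the particles is still retained, although this assay cannot establish its folding. Membrane and nuclear material also pellets in the freeze-dried control, so my denominator represents PBS-extractable protein.

I would report about 90% retention, calculated as 1 − 100/1,000, specifying that it refers to PBS-extractable cell protein relative to the freeze-dried control at this redispersion time. It describes bulk protein, and an ovalbumin-specific figure would need an immunoblot.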